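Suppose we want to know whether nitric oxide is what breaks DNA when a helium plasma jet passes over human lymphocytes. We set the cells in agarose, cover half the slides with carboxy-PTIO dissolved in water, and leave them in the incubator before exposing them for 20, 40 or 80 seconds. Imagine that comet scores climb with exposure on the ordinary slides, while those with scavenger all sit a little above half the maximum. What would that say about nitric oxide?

A high, flat line like that can arise before you ever switch on the jet. Give embedded human lymphocytes carboxy-PTIO from a 1 mM stock in distilled water, leave them for 30 minutes at 37 °C, and you get roughly 60% comet damage, with or without plasma. The same compound protects plasmid almost completely, but here the pretreatment supplies the score, so comparing your exposed slides tells you nothing about nitric oxide.

Labs differ on this, and in some other cells and assays the compound is harmless to DNA or protective. So check your own. Prepare unexposed slides with buffer, vehicle and scavenger, matching cells, dose, embedding and incubation, and add a positive control. Look at the raw scores, because subtracting a high baseline would turn that flat line into perfect protection. If vehicle exceeds buffer, fix the vehicle. If scavenger exceeds vehicle, try less of it, then retest both the baseline and plasmid protection.

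With a clean scavenger-only slide, read protection normally. With a high one, or none, write that nitric oxide's role in these cells is undetermined.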